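A pharmacologist naturally assumes that drug vanishing from a liver enzyme preparation has been metabolised. Yet hydrophobic drugs can disappear without the enzymes' cofactor, by amounts that differ between preparations for unknown reasons. Measuring metabolites is then safer. In general, disappearance sums every route of loss, and so overstates any single one.

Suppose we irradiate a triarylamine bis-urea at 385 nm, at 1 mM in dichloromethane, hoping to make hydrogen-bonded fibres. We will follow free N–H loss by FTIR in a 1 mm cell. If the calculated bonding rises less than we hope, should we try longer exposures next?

This too infers a product from what goes missing, so other losses would be counted in.

| Drug assay | Fibre assay |
|---|---|
| Drug disappears | Free N–H fades |
| Metabolism | Hydrogen bonding |
| Unexplained loss | Possible photo-oxidation |
| Metabolites | Stack bands |

Only the logic is shared, but it warns that more light might improve the number without making fibres.

In triarylamine amides, free N–H loss after photo-oxidation is only an upper bound: a few percent of radicals can perturb several times as many molecules, probably through mixed-valence association. Suspect this in the urea, and check before extending exposure. Over a time series, compare N–H loss with EPR radical content and any counterparts of the amides' oxidation bands near 3200 and 1566 cm⁻¹. If they move together, oxidation may explain the loss. Locate the true stack bands in an unoxidised, assembled sample, and claim fibres only if those outgrow a dark control and scattering agrees.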